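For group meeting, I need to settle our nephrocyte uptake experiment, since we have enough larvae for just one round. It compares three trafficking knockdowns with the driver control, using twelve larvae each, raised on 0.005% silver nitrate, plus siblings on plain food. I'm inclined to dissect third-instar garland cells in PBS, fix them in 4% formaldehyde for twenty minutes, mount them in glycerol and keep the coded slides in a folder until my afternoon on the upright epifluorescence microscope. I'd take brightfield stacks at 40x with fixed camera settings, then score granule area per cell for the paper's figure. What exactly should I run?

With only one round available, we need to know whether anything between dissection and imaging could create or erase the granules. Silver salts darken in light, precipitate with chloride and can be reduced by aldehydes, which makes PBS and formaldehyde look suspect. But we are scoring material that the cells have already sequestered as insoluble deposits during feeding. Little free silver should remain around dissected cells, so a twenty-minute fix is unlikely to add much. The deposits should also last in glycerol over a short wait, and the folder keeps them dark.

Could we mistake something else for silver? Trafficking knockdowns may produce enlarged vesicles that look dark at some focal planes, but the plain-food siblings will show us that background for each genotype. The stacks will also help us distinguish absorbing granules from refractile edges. Those controls guard against false granules, but could we overlook real ones? We could, for a reason that took an experiment to reveal, though the evidence is still thin. Silver inclusions that have seen no UV may be a weak yellow with little contrast, and a few seconds of UV converts them to a lasting brown. Their appearance thus depends on light history as well as uptake, so we need to expose them deliberately and equally.

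After the proposed dissection, fixation and mounting, we'll use one silver-fed control cluster to watch the change, photographing it at increasing exposures until it darkens no further. That sets our dose, probably around ten seconds of mercury-lamp light through the DAPI cube at 40x. We'll focus on each remaining cluster in brightfield, give it exactly that dose without overlapping neighboring exposures, and only then collect its stack. Apparently empty cells and plain-food siblings are treated the same way. Camera settings will come from a developed control, and we'll compare blind-scored granule area using each larva as the replicate.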